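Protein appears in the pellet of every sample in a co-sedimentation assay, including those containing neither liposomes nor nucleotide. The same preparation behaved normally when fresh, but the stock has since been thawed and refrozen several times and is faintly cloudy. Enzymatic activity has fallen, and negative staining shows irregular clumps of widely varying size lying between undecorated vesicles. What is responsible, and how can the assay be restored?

Repeated freezing and thawing has aggregated the protein, so it pellets on its own. That also explains the cloudiness, lost activity and irregular clumps.

Switch to an aliquot that has never been thawed, or purify more. Snap-freeze single-use portions, with 10% glycerol if tolerated, and store at −80 °C. Before each assay, spin the protein at least as hard as in the assay, typically 100,000 g for 20 minutes at 4 °C, and remeasure the supernatant concentration.

If this stock is all you have, spin it, run gel filtration and keep the peak at the normal elution volume, using it only if specific activity recovers. Either way, confirm that protein alone stays in the supernatant before repeating the binding experiments.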